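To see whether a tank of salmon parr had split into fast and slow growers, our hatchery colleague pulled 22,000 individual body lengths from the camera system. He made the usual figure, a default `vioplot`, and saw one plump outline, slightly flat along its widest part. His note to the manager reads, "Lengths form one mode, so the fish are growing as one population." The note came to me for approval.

I would return the note, because neither claim follows from the figure.

The main problem is "one mode". Two similarly sized growth classes with means about 2.5 within-class standard deviations apart have a real valley between them, yet default `vioplot` can fill it in. Measuring thousands of fish does not reliably cure this apparent oversmoothing.

He should pass the raw lengths to `diptest::dip.test`, first checking that the camera has not rounded them coarsely. A small p-value argues against one mode regardless of the outline. He should also view them with `DataVisualizations::MDplot` and `geom_violin`. The flat stretch deserves comparison with a Gaussian whose mean is the sample median and whose SD is IQR/1.349, although flattening only suggests a mixture.

Should these reveal nothing, the wording becomes "no evidence of multimodality", with the functions named. He can state his detection limit by testing about 100 simulated tanks per setting, using one class and then two classes 2 to 3 SD apart.

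"One population" must go either way, since equal Gaussian classes closer than 2 SD truly produce one mode.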